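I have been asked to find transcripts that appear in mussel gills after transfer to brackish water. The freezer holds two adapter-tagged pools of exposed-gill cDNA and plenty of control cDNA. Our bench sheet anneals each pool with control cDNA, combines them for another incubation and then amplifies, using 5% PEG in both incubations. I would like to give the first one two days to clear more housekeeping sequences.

I should raise PEG to 15% when I combine the pools. Two days of annealing will improve subtraction but leave so few free strands that, at 5%, I might get no amplifiable two-adapter hybrids. Extra crowding gets those strands pairing again.

For my 10 µl, that means adding 4 µl of 40% PEG, without remelting, then allowing 24 hours at 68 °C. The rough 18-hour limit for unchanged buffer may differ in mussels, so I will try short and long first steps with and without the addition, checking for product before enrichment.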